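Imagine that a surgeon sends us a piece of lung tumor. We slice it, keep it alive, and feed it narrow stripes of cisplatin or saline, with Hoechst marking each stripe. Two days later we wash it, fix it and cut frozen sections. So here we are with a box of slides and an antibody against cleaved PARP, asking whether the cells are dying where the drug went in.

Your first stop is the microscope. Photograph those sections dry, before any buffer or mountant touches them. Why not stain first and image everything together? Because Hoechst stripes that survived fixation can spread to every nucleus once you wet them, and leaving out DAPI won't help. With the dry picture saved, do your staining, line up the images by edges and holes, and score cleaved PARP within the original stripes. We have only qualitative evidence for this spreading, so try a spare section yourself, looking before and after a drop of buffer.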